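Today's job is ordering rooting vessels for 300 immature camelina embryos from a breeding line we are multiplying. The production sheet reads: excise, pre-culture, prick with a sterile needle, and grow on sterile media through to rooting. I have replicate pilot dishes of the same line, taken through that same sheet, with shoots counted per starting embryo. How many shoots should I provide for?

A pricked-only pilot can underestimate yield when the real batch is pricked and then inoculated with Agrobacterium, since that combination can stimulate extra shoots in these embryos. Our sheet has no inoculation or co-cultivation step, though. The pilot has already had exactly the treatment that production will get, so its yield is the right one to use. I will multiply its mean shoots per embryo by 300, add our normal margin for variation between dishes, and place the order.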